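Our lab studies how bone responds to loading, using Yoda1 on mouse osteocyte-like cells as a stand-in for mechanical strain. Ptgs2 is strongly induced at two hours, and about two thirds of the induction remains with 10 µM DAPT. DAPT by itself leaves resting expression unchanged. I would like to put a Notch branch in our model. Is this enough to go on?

Your Ptgs2 signal begins when Piezo1 admits calcium, which may drive transcription through ADAM10, γ-secretase and Notch1, or through unrelated routes. Anything that reduces entry can weaken them all. In endothelial cells DAPT can remove nearly a third of Yoda1's calcium response, so your partial loss is inconclusive. Normal resting expression says nothing about stimulated entry.

The evidence is sparse and may not extend to bone cells, so look directly. Load parallel wells with fura-2 and reproduce your DAPT schedule. Record 60 seconds of baseline, add Yoda1, and integrate the increase in 340/380 ratio across a set window that captures the sustained signal. After subtracting Yoda1-free controls, calculate 1 − (area with DAPT / area without). Do not deduct this from the Ptgs2 loss, as the relationship may be nonlinear.

Then inhibit ADAM10 with 5 µM GI254023X and, separately, knock down Notch1, since these proteases cut other proteins. Confirm that each depletes cleaved Notch1 and leaves calcium intact. Draw the Notch branch if Ptgs2 induction still declines under those conditions.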